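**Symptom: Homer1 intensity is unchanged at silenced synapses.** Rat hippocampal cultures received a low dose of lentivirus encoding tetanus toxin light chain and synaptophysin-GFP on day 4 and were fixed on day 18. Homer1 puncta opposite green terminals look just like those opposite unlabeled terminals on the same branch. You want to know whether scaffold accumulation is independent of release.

**Possible cause:** Your controls may be silent too. The toxin is an enzyme and can cleave VAMP2 in many terminals where GFP is undetectable, shrinking any difference. A stricter GFP cutoff cannot exclude them.

**Fix:** Infect sister cultures on the same day, equally sparsely, with either the toxin virus or a matched synaptophysin-GFP-only virus. Compare Homer1 opposite GFP-positive terminals between groups, using dendrites of GFP-negative cells. Treat coverslips as replicates, blocked by preparation, and check that overall activity is similar. Until then, consider your null inconclusive.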